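Sections of a bone graft are examined to learn which tissues the implanted cells have made. Round empty spaces are readily recorded as fat cells, since processing dissolves fat and leaves holes. Yet some such spaces fail stains for fat altogether, and are probably pockets of the gel used for implantation.

Sections of bird tissue are examined to identify the stages of a blood parasite, Leucocytozoon. One stage is a giant body inside a capsule. Many small stages crammed into a blood vessel can give the same picture, with the vessel wall passing for the capsule.

In both, a name is awarded for a silhouette, and unrelated structures are added to the tally.

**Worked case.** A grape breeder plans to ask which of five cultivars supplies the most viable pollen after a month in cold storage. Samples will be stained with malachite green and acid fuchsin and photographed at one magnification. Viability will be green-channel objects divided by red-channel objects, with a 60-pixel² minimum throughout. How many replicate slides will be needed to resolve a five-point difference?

Before calculating, notice that any rounded green-channel patch above a low limit will be named a viable grain, just as any hole was named fat. The pollen equivalent of the gel pocket or packed vessel is a small fuchsin-stained blob, probably extruded cytoplasm, found beside viable grains in certain cultivars. It is absent from the red total. At one counted blob per ten viable grains, a true 50% reads as 55%, which is the entire difference sought. More slides would only make that false advantage look more certain.

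The tissue cases call for additional stains, but here size can usually separate the objects. Measure hand-identified grains and blobs across the five cultivars. Put the red minimum beneath the smallest aborted grains and a higher green minimum just beneath the smallest viable ones. Verify each cultivar against manual counts. Then run a pilot of about 1,000 grains per sample, and calculate replication from the variation in those corrected percentages.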